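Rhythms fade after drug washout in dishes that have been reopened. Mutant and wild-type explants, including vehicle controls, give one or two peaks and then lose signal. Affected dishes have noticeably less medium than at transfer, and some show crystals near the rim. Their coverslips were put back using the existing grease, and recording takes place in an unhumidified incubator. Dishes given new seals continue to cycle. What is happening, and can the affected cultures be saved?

The cultures are almost certainly drying out. Reused grease leaves gaps, so water escapes into the dry incubator and the medium concentrates until salts crystallise. Failing vehicle controls and healthy resealed dishes both point to the seal, not the drug or genotype.

Some may be recoverable, especially those still glowing above background, though dishes with crystals have poorer odds.

1. Move the explants to new dishes of warm recording medium with fresh luciferin, at the original volume. Topping up with medium would leave the excess salt behind.
2. Seal each with a new coverslip on a continuous bead of fresh vacuum grease, keeping the rim dry, and check for an unbroken ring of contact.
3. Record for three or four days. Returning signal shows survival, which matters for mutants that may not cycle anyway.
4. If a culture stays at background, try 10 µM forskolin, and retire it if there is still no response.

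Exclude the data recorded during drying, and treat rescued cultures separately, since osmotic stress can alter period and amplitude. Any washout comparison that depends on them should be repeated.

In future, replace the grease and coverslip at every opening. Weighing each dish after sealing and again the next day will reveal a leak before the tissue suffers.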